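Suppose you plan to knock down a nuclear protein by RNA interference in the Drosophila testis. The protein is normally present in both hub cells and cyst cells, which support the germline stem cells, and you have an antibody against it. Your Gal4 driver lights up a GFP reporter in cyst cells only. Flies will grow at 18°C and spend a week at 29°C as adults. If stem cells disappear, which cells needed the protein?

**1. Would the GFP pattern justify answering "cyst cells"?**

No. GFP shows where the reporter is visible, which can be narrower than where RNAi works. In the fly ovary, c587-Gal4 RNAi against piwi or Yb depletes the protein in cap cells that show no GFP. For piwi, cool rearing with an adult shift still reduces it there. Whether your hub cells behave likewise is an open question, but if they do, a hub defect would be blamed on cyst cells.

**2. How do you find the affected cells?**

Stain for the protein in knockdown and driver-only testes, before and after the shift. Identify cells with markers that do not depend on Gal4, such as Fasciclin III for the hub. Compare hub with hub and cyst with cyst, making sure that control staining is well above background.

**3. What can you then claim?**

If cyst cells lose the protein and hubs match controls at both times, keep the cyst cell interpretation. If hub staining drops at either time, write "hub cells, cyst cells or both" until a more selective driver, verified by staining, separates them.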